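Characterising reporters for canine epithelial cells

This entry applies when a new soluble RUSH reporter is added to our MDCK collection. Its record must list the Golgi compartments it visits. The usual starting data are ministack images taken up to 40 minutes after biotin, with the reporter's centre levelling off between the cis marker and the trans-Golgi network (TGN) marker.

1. Chase for an hour or longer, until the ER empties with Golgi signal remaining, because cis and TGN pools can average to a false trans position.
2. Count immunogold per compartment at the plateau, because electron microscopy separates those pools.
3. Blot cells and medium using a furin-site version, because cleavage of the secreted protein supports TGN transit.
4. Record TGN passage when all three agree, since none is decisive alone.
5. Check each MDCK line yourself, because the evidence is mostly from HeLa cells and other labs report mixed results.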